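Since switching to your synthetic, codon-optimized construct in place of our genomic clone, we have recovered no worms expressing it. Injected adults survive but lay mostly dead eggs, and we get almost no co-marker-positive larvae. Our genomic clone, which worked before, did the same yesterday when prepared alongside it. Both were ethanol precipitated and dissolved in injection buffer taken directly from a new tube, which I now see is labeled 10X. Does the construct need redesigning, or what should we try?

Don't redesign it. The 10X buffer is almost certainly the cause, since your previously good clone failed the same way. Standard 10X injection buffer contains concentrated phosphate, citrate and PEG, and putting that into the gonad could readily kill embryos while sparing the mother.

Make fresh mixes from the original plasmid stocks, with buffer at 1X final, meaning 1 µL per 10 µL of mix. If all your DNA is in 10X, clean it on a spin column, elute in water and remeasure it. Use your previous construct and co-marker concentrations, with about 100 ng/µL total DNA, and spin for ten minutes at full speed before loading needles.

Inject 15 to 20 worms each with the synthetic construct and the genomic clone, plus a few with only co-marker and carrier. You should see healthy eggs hatching by the next day and marked progeny within three days. If both constructs still kill embryos while the marker control works, suspect salt or ethanol left from precipitation and use fresh column preps.

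Only if the synthetic construct alone kills embryos would I suspect overexpression from codon optimization, in which case drop it to 1 to 5 ng/µL, with single-copy insertion as the fallback. If it gives healthy marked lines without expression in your tissue, it may lack enhancers from the native introns, so try co-injecting those introns as short PCR products at 2 to 6 ng/µL each, or build them back in. Make labeled 1X aliquots now so that the tube doesn't catch anyone else.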